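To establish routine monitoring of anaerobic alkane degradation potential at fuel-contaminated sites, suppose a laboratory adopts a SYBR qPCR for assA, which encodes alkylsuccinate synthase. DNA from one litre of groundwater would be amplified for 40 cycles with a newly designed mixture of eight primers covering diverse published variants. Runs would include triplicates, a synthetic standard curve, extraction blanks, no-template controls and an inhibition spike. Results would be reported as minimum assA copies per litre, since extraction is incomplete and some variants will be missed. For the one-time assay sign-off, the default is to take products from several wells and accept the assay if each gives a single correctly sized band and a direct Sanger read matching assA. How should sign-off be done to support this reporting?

Reporting a minimum is safe only if the errors run downwards. Incomplete extraction, missed variants and inhibition all do, and your blanks cover contamination. The remaining danger is overcounting, because SYBR reports any double-stranded product as assA.

The amounts make this plausible. A reaction might contain tens of assA copies among a hundred thousand genomes, with eight untested primers offering many pairings for mispriming. Once an unrelated product has primer sequences at both ends, it can amplify as efficiently as the target, and 40 cycles can reveal even a few such events. Synthetic standards and no-template controls lack this background DNA, so they cannot expose the problem.

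A gel would reveal prominent products of the wrong size, but not unrelated products of similar length, and it can understate a diffuse smear. Direct Sanger sequencing then reports the strongest base at each position. If half the product were assA and the rest were dozens of different sequences, each contributing a percent or so, it could still give a recognisable assA read while the count was roughly doubled. Extraction losses might offset that, but by an unknown amount that varies between wells. Conversely, a genuine mixture of assA variants could give an unreadable trace and fail a good assay. What you need to know is the fraction of product that is assA, which the default does not measure.

I would keep the gel but replace direct Sanger with one round of amplicon sequencing, using whole products without excising bands. Choose wells spanning your sites and concentrations, especially those near the reporting limit, and classify reads against assA and related glycyl radical enzyme genes such as bssA. Sign off the minimum-copy reporting only over the range where the band is clean and nearly all reads, say 90% or more, are assA.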